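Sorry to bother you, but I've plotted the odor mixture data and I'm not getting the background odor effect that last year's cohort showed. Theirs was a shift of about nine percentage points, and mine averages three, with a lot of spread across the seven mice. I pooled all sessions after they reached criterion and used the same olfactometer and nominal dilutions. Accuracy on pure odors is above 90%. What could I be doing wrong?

You may be doing nothing wrong. With seven variable mice, three points could be compatible with nine, so first calculate a confidence interval on the difference between cohorts, using one value per mouse and the same script for both.

If the gap holds up, I'd check these in order:

- Pooling may hide an effect that fades as mice learn to compensate for the background. Plot the shift by session, and compare cohorts over their first two or three background sessions.
- The background may be weaker despite identical nominal dilutions, which pure odor accuracy wouldn't reveal. Make fresh solutions, check flows, and measure delivery at the port with a photoionization detector, both early and late in a session.
- Your average may include more easy mixtures, where choices barely move. Compare the cohorts at matched ratios near each mouse's category boundary.
- Side biases or disengagement may be adding spread. Inspect individual curves and apply the same exclusion rule to both cohorts.

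Start with the session plot, since it needs no new data. Also ask whoever ran last year's cohort when backgrounds were introduced and how those trials were rewarded. Compensating can pay even if ambiguous mixtures are rewarded randomly, because the remaining errors fall mostly on one side. If the shift fades over thousands of trials, consider rewarding new mice around a running estimate of their own shift relative to no-background trials.

If everything matches, run a few sessions with a stronger background interleaved. A shift that grows with concentration would support a real effect that is simply smaller in your mice.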